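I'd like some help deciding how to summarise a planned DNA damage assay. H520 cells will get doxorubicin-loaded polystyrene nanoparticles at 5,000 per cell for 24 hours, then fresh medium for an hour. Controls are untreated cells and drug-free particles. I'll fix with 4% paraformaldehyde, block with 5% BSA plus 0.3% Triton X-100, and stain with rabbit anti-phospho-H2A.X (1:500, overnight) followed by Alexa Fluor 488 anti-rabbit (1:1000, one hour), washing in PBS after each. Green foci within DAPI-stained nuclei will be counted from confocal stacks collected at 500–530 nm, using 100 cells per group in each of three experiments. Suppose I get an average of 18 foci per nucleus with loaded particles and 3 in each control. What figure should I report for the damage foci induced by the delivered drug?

H2A.X is phosphorylated in the chromatin around DNA double-strand breaks and stressed replication forks, producing discrete spots that the antibody reveals. Cells have some of these without treatment, so the induced damage is the excess over the matched control. Your drug-free particles give the same count as untreated cells, which indicates that the carrier adds no detectable foci.

Doxorubicin is itself fluorescent and accumulates in nuclei, so could it be mistaken for staining? It emits mainly at about 560–600 nm, with little in your 500–530 nm window, and its nuclear signal is broadly distributed. The particles themselves are not expected to enter nuclei, and confocal stacks separate them from nuclear spots. Drug fluorescence should therefore make no meaningful difference to the count.

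Report about 15 induced γH2A.X foci per nucleus (18 minus 3), a sixfold level relative to controls, after 24 hours of exposure and one hour in fresh medium. Calculate the difference within each experiment, then give the mean and standard deviation with n = 3, alongside the raw group means.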